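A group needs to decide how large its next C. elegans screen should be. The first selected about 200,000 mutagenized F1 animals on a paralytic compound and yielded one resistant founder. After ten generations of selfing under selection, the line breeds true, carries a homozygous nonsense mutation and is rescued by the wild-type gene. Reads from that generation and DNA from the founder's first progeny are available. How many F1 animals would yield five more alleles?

Multiplying by five assumes that one mutation saved the founder. To check that assumption, follow the genotypes forward.

New mutations are heterozygous in the F1, and a rescuable nonsense allele, a, is probably recessive. The founder may therefore have been a/+; b/+, with two partial losses weakening one pathway. If a/a suffices, selection fixes a and makes b dispensable.

Suppose b/b leaves no offspring. After n selfings, heterozygotes have weight (1/2)^n and noncarriers have weight [1 − (1/2)^n]/2. Dividing the first by their sum gives the carrier share among fertile animals:

2/(2^n + 1).

That is two thirds after one generation and about 0.2% after ten. Linkage and selection can delay the loss, but neither true breeding nor rescue rules it out.

It follows that you should sequence the earliest DNA against the parent, keeping heterozygous calls even at low fractions and in essential genes. Recreate a and test a/+ at the original dose. If it reproduces the founder's resistance, a million animals is a crude estimate. If only double heterozygotes survive, your yield reflected two coincident hits, and an F2 screen is the better source of alleles.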